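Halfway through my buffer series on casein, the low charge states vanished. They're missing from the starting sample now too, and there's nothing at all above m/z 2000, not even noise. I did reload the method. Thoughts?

Your acquisition range is probably now ending at m/z 2000. A sample or spray problem would normally leave some background up there, whereas a sharp edge with no noise means that region isn't being recorded. Reloading the method may well have caused it, by restoring a saved default over a range you had extended by hand. The low charge states sit at high m/z, so they're the ones you'd lose: for a 24 kDa casein, that means about 11+ and below.

Open the last good file and the first bad one and compare the acquisition parameters stored in each, rather than trusting the method name. Set the upper limit back to its earlier value, or about m/z 5000, and go to 8000 or more if you want oligomers. Check both the tune page and the acquisition method, since they can hold separate ranges, and some instruments also need a high mass mode selected. Then run the starting sample for a minute. If the peaks and baseline come back, you're done.

If the file says it did acquire above 2000, make sure the display or processing range isn't cropped, in which case your data are all still there. Otherwise, compare the quadrupole profile, RF settings and any intensity threshold with the good file, as poor transmission plus thresholding can leave a blank region, though usually with a more gradual edge. Spraying caesium iodide at about 2 mg/mL will settle it, because it gives clusters well past 2000. If those are missing with the old settings restored, restart the acquisition software and then call whoever looks after the instrument.

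The runs before the change are fine. Any truncated ones need repeating, as the missing peaks can't be recovered and the average charge will be biased high. The reload may also have reset your cone and collision voltages, so check those, repeat one early buffer to tie the halves together, and save the corrected method under a new name.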